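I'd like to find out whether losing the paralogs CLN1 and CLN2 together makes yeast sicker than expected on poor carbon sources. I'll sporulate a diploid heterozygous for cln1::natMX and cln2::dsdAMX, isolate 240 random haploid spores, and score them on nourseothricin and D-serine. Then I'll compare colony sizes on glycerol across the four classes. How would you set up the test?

Normally you would trust the plates once parents and 1:1 ratios look right, but both can pass while progeny are miscalled. For dsdAMX, one cross suggests errors of one in ten or worse, enough to hide mild synthetic sickness.

Run PCR for both CLN2 alleles on the parents and 20 spores of each D-serine call, covering both nourseothricin classes. If you confirm any mismatch, genotype all 240 and review your medium. Otherwise, errors are probably under 7.5%; test more if that is too high. Then test the interaction on log colony size.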